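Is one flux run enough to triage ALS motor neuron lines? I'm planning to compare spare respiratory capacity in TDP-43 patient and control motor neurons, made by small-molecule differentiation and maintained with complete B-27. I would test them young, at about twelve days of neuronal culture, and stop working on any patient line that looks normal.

One medium at one age is too little to drop a line on. Presenilin-mutant Ngn2 neurons can look unaffected on day 12 in antioxidant-rich medium, yet show a deficit by day 20 after a day-5 switch to a reduced-antioxidant recipe. Different groups get different outcomes, and carrying this over to ALS motor neurons is an extrapolation, so try it on your own cells.

Around day 5 of neuronal culture, leave half of each line in your current medium. Move half into Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 300 µM dibutyryl-cAMP, 200 µM ascorbic acid, 20 ng/mL each of GDNF and BDNF, and 0.5 µg/mL laminin-511 E8. Exchange it every three days.

Run the assay and count cells on days 12 and 20, treating those timings as starting points for your protocol. Take non-mitochondrial consumption off both rates, then calculate maximal/basal.

Change over if the recipe brings out or strengthens a deficit in repeated batches without hurting controls. If it doesn't, stick with your medium and triage the lines then.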